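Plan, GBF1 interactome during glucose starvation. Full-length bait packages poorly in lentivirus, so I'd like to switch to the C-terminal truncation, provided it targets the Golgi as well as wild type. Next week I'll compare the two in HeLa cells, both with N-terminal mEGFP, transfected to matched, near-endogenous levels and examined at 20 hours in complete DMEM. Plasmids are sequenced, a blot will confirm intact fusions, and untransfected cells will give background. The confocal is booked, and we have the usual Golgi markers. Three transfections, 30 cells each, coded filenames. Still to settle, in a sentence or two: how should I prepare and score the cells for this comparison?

Abundance could distort the comparison, since excess GBF1 would swell the cytosolic pool and lower apparent enrichment, but matched, near-endogenous expression covers that. Free mEGFP would do something similar, and the blot will catch it. The tag is at the same end of both proteins, so I have no particular reason to think it favours either.

Preparation is less neutral. GBF1 exchanges rapidly between membranes and a large soluble pool, and fixation followed by permeabilization need not retain a shorter protein as well as the full-length one. Losing cytosolic signal could make a weak targeter look respectable, although some labs see this kind of distortion and others don't. Imaging live avoids the question, and a red cis-Golgi marker lets me draw the mask independently of GBF1. An intensity ratio will also reveal partial defects that calling cells Golgi-positive would hide.

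What bothers me more is the medium. I would be approving the bait in fed cells and then using it in starved ones. Glucose withdrawal activates AMPK, which can phosphorylate GBF1 and alter its Golgi association, and the missing region could contribute to that response through regulatory sites or binding partners. The constructs might therefore look identical in complete DMEM yet separate under the very condition in which I collect the interactome. I don't know that they will, but the present comparison cannot tell me, and finding out only takes a medium change and more imaging of the same dishes. Starvation may also fragment the Golgi, so the mask has to follow the marker wherever it goes.

I'm fairly confident the useful test is a paired one. I'll image both constructs live at 37°C, first in complete DMEM and again after the exact glucose withdrawal planned for the interactome, scoring background-subtracted Golgi-to-cytosol mEGFP intensity on the coded files with each transfection as one replicate. I'll switch baits only if the truncation tracks wild type in both states.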